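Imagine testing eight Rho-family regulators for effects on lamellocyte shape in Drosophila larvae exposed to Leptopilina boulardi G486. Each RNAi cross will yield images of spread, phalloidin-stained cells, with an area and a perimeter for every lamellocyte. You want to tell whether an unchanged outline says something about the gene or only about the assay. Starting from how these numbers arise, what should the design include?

Circularity is 4π × area/perimeter², so it falls when projections lengthen the edge around a given area. For RNAi to cause this, two conditions must hold.

First, the protein must be depleted. Tep4-Gal4 achieves that in lamellocytes, although it is labeled a progenitor driver.

Second, the outline must depend on that protein. WAVE and Arp2/3 meet this condition in plasmatocytes, but their knockdown leaves lamellocytes looking normal, so neither can test the assay. Losing frl, Rac2 or Cdc42 makes lamellocytes stellate.

Therefore, run all eight regulators under Tep4-Gal4, with frl RNAi as the positive control and luciferase RNAi as the baseline.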